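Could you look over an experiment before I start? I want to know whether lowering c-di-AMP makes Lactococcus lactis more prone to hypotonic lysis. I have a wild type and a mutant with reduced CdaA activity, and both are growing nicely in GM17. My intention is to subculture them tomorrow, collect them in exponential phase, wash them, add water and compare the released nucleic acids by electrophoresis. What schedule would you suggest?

Tonight's starters can stay in GM17, but make tomorrow's subculture in glucose-yeast extract broth, leaving out NaCl. Mutants harvested straight from GM17 may hold together in water, and you could wrongly conclude that c-di-AMP makes no difference.

Use a hundredfold dilution for each strain and shock them at about OD600 0.5. Alongside, grow extra mutant tubes with 0.05, 0.1, 0.15 and 0.2 M NaCl purely to demonstrate rescue. Expect the most release from the unsalted mutant. This behavior has been checked in very few strains, so include a GM17 pair to test yours.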